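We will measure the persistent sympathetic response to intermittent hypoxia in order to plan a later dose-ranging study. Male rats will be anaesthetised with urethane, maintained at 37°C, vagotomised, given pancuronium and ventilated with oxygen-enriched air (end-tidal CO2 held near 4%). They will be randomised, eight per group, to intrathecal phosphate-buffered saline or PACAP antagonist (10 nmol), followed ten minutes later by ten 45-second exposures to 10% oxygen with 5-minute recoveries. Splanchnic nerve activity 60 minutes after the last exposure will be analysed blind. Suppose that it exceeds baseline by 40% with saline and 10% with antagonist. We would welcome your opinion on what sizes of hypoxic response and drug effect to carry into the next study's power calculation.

Ten 45-second exposures give 7.5 minutes of hypoxia over roughly 55 minutes, so the final reading comes about two hours after injection. The question is whether anything else could move nerve activity by tens of percent in that time.

Carbon dioxide accumulation or acidosis could raise sympathetic activity. However, end-tidal CO2 is held near 4%, roughly 30 mmHg, and a 40% rise would probably require a sustained increase of many mmHg, which would be obvious on the monitor. Metabolic acidosis can escape that monitor, but brief exposures separated by oxygen-rich recoveries nearly seven times as long should produce little. Urethane also gives stable anaesthesia for well over two hours. Residual drift might contribute a few points to the saline response, but shared drift drops out of the randomised comparison. Arterial gases at the beginning and end would confirm stability.

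The antagonist might also clear before the measurement. Assuming an injection of roughly 10 µL, 10 nmol starts at about 1 mM, and even a hundredfold dilution leaves 10 µM, well above the concentrations at which such antagonists bind. Levels will fall, but the drug is delivered just before induction, and the smaller response itself indicates useful exposure. The remaining 10% could reflect incomplete blockade, another pathway or slight drift, so this dose should not be assumed to be maximal.

Neither concern overturns the direct reading. The values to carry forward are a hypoxic response of about 40% above baseline and a drug effect of about 30 percentage points at 10 nmol, or roughly 75% attenuation. The calculation should use the observed between-animal standard deviation of percentage change, with allowance for its uncertainty at eight rats per group. Since intermediate doses will give smaller effects, about 15 points is a sensible target for detecting half the observed effect, requiring roughly four times as many animals per group as a 30-point difference.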